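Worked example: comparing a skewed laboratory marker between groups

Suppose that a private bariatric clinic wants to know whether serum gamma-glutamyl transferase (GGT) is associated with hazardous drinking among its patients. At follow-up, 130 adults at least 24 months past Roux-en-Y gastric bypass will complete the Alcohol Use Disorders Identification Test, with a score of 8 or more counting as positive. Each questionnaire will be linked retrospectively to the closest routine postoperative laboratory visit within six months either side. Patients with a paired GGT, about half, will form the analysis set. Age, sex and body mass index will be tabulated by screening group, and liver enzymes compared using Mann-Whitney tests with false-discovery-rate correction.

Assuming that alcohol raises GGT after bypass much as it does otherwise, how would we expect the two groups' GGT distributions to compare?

Only about half the patients have a paired GGT, so could selection distort the comparison? To create or reverse a difference, inclusion would have to depend on drinking and GGT together, as it might if tests were ordered for suspected liver disease. These are routine visits, so inclusion mainly reflects scheduling and attendance. If hazardous drinkers attend less, their group shrinks and the gap may narrow, but its direction should hold.

We therefore expect GGT to be shifted upward in screen-positive patients, with a higher median and probably a longer right tail. Both distributions will be right-skewed and overlap considerably, with many screen-positive patients still within the reference range.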